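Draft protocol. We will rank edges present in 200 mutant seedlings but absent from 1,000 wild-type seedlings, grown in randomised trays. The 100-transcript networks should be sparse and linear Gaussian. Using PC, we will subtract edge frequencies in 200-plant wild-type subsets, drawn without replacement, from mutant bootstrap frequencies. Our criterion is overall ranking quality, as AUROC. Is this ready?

Comments. Tray effects need not delay us, since placement is randomised. Shrinking one group to match another can bury real differences, but it does so when those differences must be detected in the shrunken group. A search for wild-type-only edges would suffer, and would call for full-size bootstraps.

This protocol seeks only mutant edges, and the mutants keep their full sample size. In that direction, and in such networks, matching usually ties or improves AUROC. Run it as written.

1. Bootstrap the mutants at 200 and fit each resample.
2. Fit repeated subsets of 200 wild-type plants.
3. Rank edges by mutant frequency minus wild-type frequency.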